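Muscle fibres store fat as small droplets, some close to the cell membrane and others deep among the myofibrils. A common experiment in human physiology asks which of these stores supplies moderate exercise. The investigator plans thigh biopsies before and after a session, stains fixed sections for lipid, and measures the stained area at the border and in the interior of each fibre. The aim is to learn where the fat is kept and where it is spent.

A hasty analysis with Oil Red O may conclude that fibres favour their border for both storage and use, when that picture depends on the dye. Oil Red O places nearly half its signal within 5 µm of the membrane, whereas BODIPY 493/503 places just over a quarter there. After exercise, the former may show only peripheral depletion in type I fibres, while the latter reveals central loss as well. These patterns apply to vastus lateralis in lean, sedentary young men and need checking elsewhere.

The cause is unresolved, and BODIPY is not proven unbiased. It is preferred because it detects more droplets and gives more repeatable content measurements.

Mount paired biopsies together, label laminin and fibre type, stain with BODIPY for 20 minutes in darkness, and image within a day. With uniform thresholds, compute 100 × stained area / region area for a 5 µm border and the interior. Test the region-by-time interaction, since significance in one region does not establish a difference between regions. Any regional conclusion resting on Oil Red O alone should be withheld until spare sections are restained with BODIPY.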